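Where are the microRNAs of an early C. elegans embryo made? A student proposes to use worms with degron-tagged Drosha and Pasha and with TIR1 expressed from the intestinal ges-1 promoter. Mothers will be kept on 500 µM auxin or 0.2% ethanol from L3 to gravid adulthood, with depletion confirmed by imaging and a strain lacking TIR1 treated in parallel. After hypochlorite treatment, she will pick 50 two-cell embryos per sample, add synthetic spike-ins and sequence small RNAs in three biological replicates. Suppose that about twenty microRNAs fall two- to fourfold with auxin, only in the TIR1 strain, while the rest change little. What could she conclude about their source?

Two-cell embryos have barely begun transcription, so their microRNAs are essentially maternal. The ges-1 promoter is not yet active in them, and hypochlorite removes adult tissue. The decrease therefore points to Drosha and Pasha activity in the mother's intestine, with the strain lacking TIR1 excluding an effect of auxin alone.

One alternative is that depletion impairs yolk production, reducing delivery of microRNAs made elsewhere. The unchanged majority argues against generally defective embryos, although it cannot exclude loss of a yolk-borne subset. To explain the result, however, yolk delivery would have to fall by roughly half to three quarters, and these twenty microRNAs would have to originate in another tissue yet depend on intestinal yolk. That is possible, but considerably less likely than loss of microRNAs from the tissue whose processing machinery was removed. Measuring embryo yolk would test it directly.

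Another concern is stray TIR1 activity in the germline. This would have to cause substantial depletion, which imaging of the gonad should reveal, and it should lower germline microRNAs broadly, including the abundant miR-35 family. A selective decrease fits that poorly.

She can reasonably conclude that these twenty or so microRNAs depend on intestinal processing and are most likely made, in substantial part, in the mother's intestine and transferred to oocytes. Roughly 50–75% of their embryonic abundance is lost, while the remainder could reflect persistent older molecules, incomplete depletion or another source. The unaffected microRNAs are plausibly germline products, but this experiment establishes neither their source nor yolk as the carrier.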